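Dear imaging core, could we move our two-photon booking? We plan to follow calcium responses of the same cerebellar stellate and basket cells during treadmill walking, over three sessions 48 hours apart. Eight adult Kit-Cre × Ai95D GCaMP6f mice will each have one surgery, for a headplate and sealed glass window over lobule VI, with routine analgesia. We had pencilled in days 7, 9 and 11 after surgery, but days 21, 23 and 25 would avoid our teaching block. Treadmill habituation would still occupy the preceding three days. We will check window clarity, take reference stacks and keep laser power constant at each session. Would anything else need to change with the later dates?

Moving from days 7 to 11 out to days 21 to 25 gives the preparation two more weeks to change, so I am thinking about which parts of it depend on time since surgery.

The indicator would be my first concern if it were delivered by virus. Viral GCaMP expression can keep rising for weeks, eventually filling nuclei and distorting responses, which is why those experiments often have a limited imaging period. These mice express GCaMP6f from the Ai95D allele after Cre recombination. Surgery does not start that process, and expression in adults should be broadly stable across a fortnight. For the same reason, I would not expect the delay to change appreciably which cells are labelled.

The window does age. Bone regrowth or dural thickening could reduce clarity, and a headplate can loosen. But sealed glass windows are designed for imaging over weeks to months, unlike thinned-skull preparations, which tend to cloud as the bone regrows. Three weeks is an ordinary starting point, and postoperative inflammation will usually have settled further by then. Stellate and basket cells also lie in the superficial molecular layer, where imaging is least demanding. Losing an occasional window remains a risk on either schedule, and your clarity checks already address it.

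Finding the same cells depends mainly on the interval between sessions, which is still 48 hours, with reference stacks for alignment. Constant laser power is reasonable across those four days and may be easier to justify once the tissue has healed. Habituation moves with the booking, to days 18 to 20, so the mice will be just as recently accustomed to the treadmill and further from any surgical discomfort. Two extra weeks of age should matter little in adults, particularly as all eight follow the same schedule.

Please go ahead with days 21, 23 and 25. Nothing else in the protocol needs to change.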